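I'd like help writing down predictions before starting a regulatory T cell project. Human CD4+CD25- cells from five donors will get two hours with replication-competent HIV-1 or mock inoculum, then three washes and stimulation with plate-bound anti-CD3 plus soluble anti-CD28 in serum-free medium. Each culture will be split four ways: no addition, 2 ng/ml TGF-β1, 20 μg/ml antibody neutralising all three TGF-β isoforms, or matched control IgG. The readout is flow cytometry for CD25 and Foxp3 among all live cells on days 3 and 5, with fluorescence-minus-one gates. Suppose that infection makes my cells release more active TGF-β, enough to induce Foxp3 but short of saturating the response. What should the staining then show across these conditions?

The doses determine most of the pattern. Your 2 ng/ml TGF-β1 is about 80 pM, usually near the plateau for Foxp3 induction, whereas subsaturating endogenous active TGF-β would be roughly a few to tens of pM. The antibody is about 130 nM, a thousandfold excess or more. Even cumulative release of several ng/ml should not exhaust it in five days.

Neutralisation could change HIV replication, so that Foxp3 follows the level of infection. However, even a severalfold rise in TGF-β output would still be neutralised. Resting cells also infect inefficiently, and each replication round takes roughly one to two days, so probably only a minority will be infected by day 3, while TGF-β can reach every cell. Moving infection from 5% to 10%, for example, could directly account for only about five percentage points, even if every infected cell changed its Foxp3 status. Spread and killing could matter more by day 5, so read that point alongside live counts and, ideally, intracellular p24.

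Activation itself also induces CD25 and some transient Foxp3 in human T cells. This would hide your effect only if Foxp3 were already near its ceiling, which is unlikely without serum-derived TGF-β. It does mean that neutralised cultures need not fall to the fluorescence-minus-one background.

On your supposition, infected cultures should contain a higher percentage of CD25+Foxp3+ cells than mock cultures, both with no addition and with control IgG. Neutralising antibody should bring both to a similar low level, at or below untreated mock. Added TGF-β1 should raise both to a similar high level, with a smaller increment in infected cultures, narrowing or closing the gap. CD25 should be high throughout, so Foxp3 will carry most of the difference. Expect this ordering by day 3 and, viability permitting, on day 5. It would show TGF-β-dependent Foxp3 induction, with suppressive function remaining a separate question.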